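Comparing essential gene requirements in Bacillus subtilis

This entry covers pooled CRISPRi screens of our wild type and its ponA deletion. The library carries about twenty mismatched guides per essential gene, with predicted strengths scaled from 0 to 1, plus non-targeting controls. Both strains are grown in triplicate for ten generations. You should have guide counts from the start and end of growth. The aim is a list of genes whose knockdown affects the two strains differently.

1. Score every gene twice, by the fitted fitness difference at zero predicted strength and by the area between curves. An already sensitive gene sits near the fitness floor in both strains at most strengths. Only its weakest guides can reveal extra sensitivity, which area averages away.

2. To get the curves, fit log2 fold changes, relative to controls, against strength s with f(s) = B/(1 + exp(−H(s − M))). Fit plateau B, steepness H and midpoint M, allowing negative M. Leave f(0) free and keep flat, depleted curves, because even the weakest guides can repress.

3. Calculate f_mutant(0) − f_wildtype(0) and, for area, the mean difference across strengths. Negative values mean the mutant suffers more.

4. Bootstrap paired guides and replicates for 95% intervals. Report every gene for which either interval excludes zero, since requiring both would lose the sensitive genes again. Any false discovery adjustment must cover both sets of tests.

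5. Confirm that several weak guides agree and have counts above the detection limit, because one mispredicted guide can shift an intercept.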